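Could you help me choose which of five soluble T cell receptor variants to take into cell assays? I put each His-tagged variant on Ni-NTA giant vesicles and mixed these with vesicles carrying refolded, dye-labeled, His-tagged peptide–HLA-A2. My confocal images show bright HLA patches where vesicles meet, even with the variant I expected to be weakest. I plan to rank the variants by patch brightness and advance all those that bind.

First image the HLA vesicles alone at the same loading. Refolded, labeled class I MHC can stick vesicles together and gather between them unaided, so even an inactive variant could pass your screen. Using background-subtracted means, divide contact intensity by the sum of both free-membrane intensities. Mere overlap gives 1, and higher values indicate self-binding if a lipid dye stays near 1. Average across at least three preparations. Then repeat the screen with dye-marked receptor vesicles, and rank only HLA–receptor contacts, reporting HLA–HLA contacts separately beside your baseline.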